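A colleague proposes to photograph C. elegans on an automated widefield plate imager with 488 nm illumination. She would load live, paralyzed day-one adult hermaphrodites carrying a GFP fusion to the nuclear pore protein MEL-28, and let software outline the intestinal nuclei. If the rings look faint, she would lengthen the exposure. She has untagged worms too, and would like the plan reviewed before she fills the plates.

A longer exposure would brighten the gut's own fluorescence along with the rings. Widefield imaging also collects light from granules above and below each nucleus, so the software could outline the wrong objects.

In day-one adult C. elegans hermaphrodites, brief fixation in 95°C water removes most visible gut autofluorescence at 488 nm, and MEL-28 fusions stay bright and in place. How much her imager gains is something a few wells will show.

She should prepare live and fixed groups of about five from both the tagged and untagged strains. For fixation, she can begin with 1 ml of preheated water in a 1.7 ml tube, trying a few seconds to a minute before cooling promptly. The paralytic levamisole must stay out of this step, because it can distort the very nuclei she wants to outline.

She should image all groups that day with automatic exposure and display scaling turned off and settings matched. If untagged guts darken and tagged rings remain bright and intact, she should fill the plates with fixed worms.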